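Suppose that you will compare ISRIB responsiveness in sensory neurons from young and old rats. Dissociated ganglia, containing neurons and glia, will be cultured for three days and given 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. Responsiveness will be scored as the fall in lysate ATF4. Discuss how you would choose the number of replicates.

Model answer: The calculation would rest on one proxy, pooled across cell types. If the proxy follows drug action in only some of them, replication sharpens an estimate of the wrong thing.

Here a fall might come mostly from glia, so differing glial content could pass for an effect of age on neurons.

In rat cortical cultures, ISRIB can suppress non-neuronal ATF4 while neurons retain most of theirs and regain some translation. With the cause unknown and laboratories disagreeing, sensory neurons need their own check.

I would first pilot both ages, adding vehicle and a PERK inhibitor control (2 µM GSK2606414), scoring nuclear ATF4 by cell type, and measuring neuronal translation with homopropargylglycine. If the outputs diverge, I would calculate replicates from the translation effect and its variation between independent preparations.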